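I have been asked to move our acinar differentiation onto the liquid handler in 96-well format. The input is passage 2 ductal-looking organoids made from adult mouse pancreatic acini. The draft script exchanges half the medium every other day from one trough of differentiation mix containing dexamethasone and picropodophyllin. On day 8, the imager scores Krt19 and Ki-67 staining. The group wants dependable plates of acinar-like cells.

I need a second trough. Those two drugs launch the acinar program and then get in the way of its maturation, so feeding them throughout would flatten the late climb in Amylase and Cpa1.

Trough A will supply the mix with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2. Trough B will omit both and serve days 4 and 6.

Half exchanges also have to go. They would leave 5 µM dexamethasone after day 4 and 2.5 µM after day 6, which is still plenty of steroid. I will program full replacement, adding rinses if the tips must leave liquid above the gel.

Would the imager have warned me? Probably not, since ductal and proliferation markers subside even when the drugs stay. I will reserve wells for Amylase and Cpa1 qPCR on days 0, 4 and 8, comparing A followed by B against A only and B only. I do not know how large the advantage will be in this format, so I will check several isolations before releasing the script.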